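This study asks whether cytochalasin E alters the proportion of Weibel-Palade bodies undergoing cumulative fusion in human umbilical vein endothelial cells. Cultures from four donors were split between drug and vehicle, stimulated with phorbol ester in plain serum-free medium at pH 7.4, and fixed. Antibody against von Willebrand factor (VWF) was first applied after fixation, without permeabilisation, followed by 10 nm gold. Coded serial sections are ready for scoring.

The primary analysis will compare drug directly with vehicle. That comparison can mislead when anti-VWF antibody is present during stimulation, because trapping cargo while disrupting actin greatly increases cumulative fusion, probably by stalling membrane retrieval. These cultures met antibody only once fixed, when it could no longer influence fusion. The two existing groups therefore estimate the drug's own effect, and no further groups are needed.

A reader unaware of treatment will identify fused granules by their gold label and follow each through adjacent sections. The outcome will be the number whose membranes clearly touch another granule, divided by all fused granules scored. We will subtract the vehicle fraction from the drug fraction for each donor and report the mean difference with a 95% confidence interval, treating the donor as the replicate.

An abundance of open granules will not itself count as cumulative fusion, since granules can remain open for minutes and stay separate. The report will describe membrane contact as a proxy for fusion.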